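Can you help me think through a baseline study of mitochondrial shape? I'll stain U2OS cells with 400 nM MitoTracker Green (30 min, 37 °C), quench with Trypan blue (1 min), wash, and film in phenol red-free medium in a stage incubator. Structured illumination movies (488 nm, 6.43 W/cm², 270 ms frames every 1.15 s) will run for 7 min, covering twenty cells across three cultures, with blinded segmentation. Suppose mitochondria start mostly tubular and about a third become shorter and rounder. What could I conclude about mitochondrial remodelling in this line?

Let's add up the light first. Seven minutes at one frame every 1.15 seconds gives about 365 frames, or 99 seconds of exposure. At 6.43 W/cm², we deliver roughly 630 J/cm² of blue light. The intensity is modest for structured illumination, but the cumulative dose is substantial, and the absorbing dye is concentrated inside the organelle we are measuring.

Excited MitoTracker Green can generate reactive oxygen species, and 400 nM is fairly heavy loading. The resulting damage typically makes mitochondria depolarize, shorten and swell, which is just the change we see. Because this dye is largely retained after depolarization, continued fluorescence would not reassure us. Could the effect be large enough to alter a third of the mitochondria? At this dose, it readily could. By contrast, fission and fusion in resting cells should roughly balance, so we would not expect a net drift towards roundness during whichever seven minutes we chose to film.

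We might also suspect stress from Trypan blue, washing or transfer to the stage. But the quench is brief, the dye is largely excluded by live cells, and the stage is incubated. If each new field starts tubular and changes only once filmed, handling is an unlikely explanation.

We can conclude that these stained U2OS cells start with mostly tubular mitochondria, but the rounding is most likely phototoxicity and cannot be reported as baseline remodelling. To confirm that, we should take only first and last images of stained cells in distant fields of the same dish, where we expect the mitochondria to stay tubular. Then we can try roughly 50 to 100 nM dye or a gentler far-red label, cut the light dose about tenfold, and measure fission and fusion once filmed cells finish looking like those kept dark.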